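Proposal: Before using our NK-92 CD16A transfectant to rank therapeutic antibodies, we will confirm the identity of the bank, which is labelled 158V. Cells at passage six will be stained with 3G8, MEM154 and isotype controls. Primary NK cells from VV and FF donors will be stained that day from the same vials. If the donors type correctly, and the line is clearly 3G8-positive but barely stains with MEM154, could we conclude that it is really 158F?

Review: A spoiled antibody is the obvious worry, but correct donor results from the same vial would dispose of it.

My concern is that the test is validated on one material and trusted on another. A test demanding enough to suit strong responders can leave weak ones at background, so that "less" is recorded as "none". A weakened bacterial CRISPR defence, for example, can give no protection against phage plaques yet still reject plasmids, probably because repeated rounds of infection mask partial defence.

Here the donors are the strong responders, with roughly 10 to 100 times the CD16 staining of transfectants. The error would run towards calling V cells F, and you could discard a correctly labelled bank.

That conclusion would therefore be unsafe. MEM154 can stain 3G8-positive NK-92 cells weakly even when they express 158V, probably because they carry so little receptor, and successful donor typing does not exclude this. Please retain 3G8 for surface expression and sequence amplified cDNA across residues 48 and 158. Include parental cells, which retain their own FCGR3A gene, and a reaction without reverse transcriptase. Until then, describe the bank as "CD16A-positive by 3G8; residue 158 undetermined".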